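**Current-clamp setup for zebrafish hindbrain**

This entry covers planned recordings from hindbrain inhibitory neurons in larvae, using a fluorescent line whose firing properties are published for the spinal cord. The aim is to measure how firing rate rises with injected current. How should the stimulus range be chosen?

1. Patch about five labeled cells each in hindbrain and spinal cord, using the same preparations. Mouse G42 reporter cells fire very differently between regions in juveniles, so check that risk in fish.
2. Compare input resistance, spike width and maximum rate with published values. If both groups deviate, examine technique, age or the line.
3. If only hindbrain deviates, use your measurements and stain for the expected marker to examine identity.
4. If both agree, adopt the published range, but compare with independently labeled local inhibitory cells before generalizing.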